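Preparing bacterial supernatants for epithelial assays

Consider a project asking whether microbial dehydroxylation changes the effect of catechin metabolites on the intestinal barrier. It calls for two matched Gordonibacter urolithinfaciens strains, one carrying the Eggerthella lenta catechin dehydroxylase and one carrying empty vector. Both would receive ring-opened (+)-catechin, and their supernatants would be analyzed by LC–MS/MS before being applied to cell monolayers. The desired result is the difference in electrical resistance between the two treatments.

Dehydroxylated product appears in such cultures only when the enzyme's accessory genes accompany it. A strain carrying just cadhABC and cadR is inactive, so both monolayers would receive unconverted substrate, and dehydroxylation would seem to have no effect.

The necessary genes are shared within the tandem dehydroxylase array and lie at its end. They are expressed constitutively, so a list of substrate-induced genes omits them. Clone this entire set, whatever its annotations, together with cadhABC and cadR. Measure product alongside donor and empty-vector cultures, and use the converted supernatant for the barrier comparison.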